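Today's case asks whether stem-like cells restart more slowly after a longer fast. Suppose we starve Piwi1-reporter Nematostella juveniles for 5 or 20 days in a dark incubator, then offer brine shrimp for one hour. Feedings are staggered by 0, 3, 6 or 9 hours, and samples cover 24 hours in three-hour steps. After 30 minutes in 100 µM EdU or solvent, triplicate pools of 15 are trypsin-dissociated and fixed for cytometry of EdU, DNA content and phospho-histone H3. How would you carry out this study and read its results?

We would read a later rise in EdU labelling after the 20-day fast as a slower restart. To measure it, we gate single reporter-positive cells, set the EdU threshold with the solvent controls, and plot the EdU-positive and phospho-histone H3-positive fractions against time since feeding, treating each pool as one replicate. DNA content shows whether cells were waiting in G1 or G2. We compare onset and peak times separately from peak height, since a lower peak alone may mean that fewer cells respond.

Could a daily rhythm in division create the delay? It would have to affect the two groups differently. Both have spent days in darkness without light or feeding cues, and both follow the same schedule, so matched samples share their clock time. Staggering the feedings also loosens the link between time of day and time since the meal. A residual rhythm is therefore an unlikely source of a consistent lag.

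The straightforward reading holds. Later S-phase entry followed by later mitosis means that the longer fast slows the restart, while matching curves mean no delay detectable at three-hour resolution.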